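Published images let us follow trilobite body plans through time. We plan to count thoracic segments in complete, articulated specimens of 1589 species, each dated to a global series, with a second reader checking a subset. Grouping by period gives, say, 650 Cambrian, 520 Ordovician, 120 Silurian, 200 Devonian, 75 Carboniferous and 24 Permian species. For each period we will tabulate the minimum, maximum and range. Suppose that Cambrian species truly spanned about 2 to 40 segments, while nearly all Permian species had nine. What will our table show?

A range depends on just two species, the lowest and the highest, so I first wonder about comparing 650 Cambrian species with 24 Permian ones. A larger sample catches more rare extremes, and could give a wider range even if the underlying distributions were identical.

How large would that effect need to be? It would have to turn a spread of nearly 40 segments into almost none. If I imagine drawing only 24 Cambrian species, I'd probably lose the most segment-rich forms, but I'd still expect some agnostoids or eodiscoids with two or three segments, and plenty of others reaching the teens. That gives a range of very roughly 15 to 20. For 24 draws to land almost entirely on one count, that count must dominate the population, which is just what we're supposing for the Permian. Unequal sampling can therefore exaggerate the contrast, but it can't account for it.

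I also wonder about the specimens, since trilobites added thoracic segments as they grew, and a juvenile could give a falsely low minimum. However, the count stabilised at maturity, and complete, articulated specimens generally allow a direct reading. An occasional juvenile or miscount might shift an endpoint by a few segments, far short of erasing this difference.

I expect the table to show the real narrowing. The Cambrian row should have a minimum of about 2, a maximum approaching 40 and a range of up to about 38, depending on whether the rarest long forms are included. The Permian row should have a minimum and maximum at or near nine, with a range of zero, or a few segments if an exception is sampled. The supposition doesn't fix the intervening periods, so their decline needn't be smooth. Repeatedly subsampling each period to 24 species should shrink the Cambrian range while leaving it far wider than the Permian one.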